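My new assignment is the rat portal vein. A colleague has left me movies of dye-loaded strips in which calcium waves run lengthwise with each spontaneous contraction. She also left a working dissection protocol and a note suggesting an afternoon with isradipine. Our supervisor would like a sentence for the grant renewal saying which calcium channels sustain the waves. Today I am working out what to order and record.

A quick "isradipine stops it, so it is L-type" could credit L-type channels with work done by T-type channels, which that drug also inhibits. A quick negative could overlook Cav1.3, which resists dihydropyridines more than Cav1.2 does. Mouse renal pelvis is my warning, since waves there can vanish in 1 µM isradipine yet keep their pace and range in 1 µM nicardipine. That evidence is slim, its cause is unconfirmed, and I must find out whether veins behave similarly.

1. The essential purchase is nicardipine plus the selective T-type blocker TTA-A2. Those, isradipine, and a time-matched solvent control each get their own strips. Three rats per arm will provide the variance for planning a full experiment.
2. I'll use 1 nM, 10 nM, 100 nM, 1 µM, and 10 µM, letting each settle for ten minutes before filming for five. Any single-dose run gets ten minutes untreated, then twenty at 1 µM.
3. I'll score frequency and amplitude both near the origin and farther along, and follow tissue movement in case contractions outlast the visible signal.
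4. From a lengthwise space-time plot, I'll divide every wave's distance by that recording's longest and multiply by 100. Short waves stay in, and each rat contributes one mean.

The grant can claim support for L-type dependence if the two dihydropyridines both suppress activity in the submicromolar range. If isradipine stands alone, it must say "isradipine-sensitive," with Cav1.3, T-type channels, or both as possibilities. Inhibition by TTA-A2 would add evidence that T-type channels participate, while leaving isradipine's target open.

If waves carry on, I won't claim independence. Blocking a 60 mM KCl response would confirm active drug, but only under depolarisation that favours block. I also won't name a responsible cell from muscle fluorescence, or a subtype without cell-specific deletion or dihydropyridine-insensitive mutants.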